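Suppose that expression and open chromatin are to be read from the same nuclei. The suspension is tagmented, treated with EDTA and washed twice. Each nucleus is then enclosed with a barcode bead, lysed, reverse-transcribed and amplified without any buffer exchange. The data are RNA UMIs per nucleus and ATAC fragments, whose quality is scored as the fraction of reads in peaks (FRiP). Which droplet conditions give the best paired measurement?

Begin with the origin of the reads. If P fall inside peaks and B outside, FRiP = P/(P + B). Tagmentation of intact nuclei favors P because proteins shield closed chromatin.

EDTA halts Tn5 by withholding magnesium, but neither chelation nor washing guarantees its removal. The droplet supplies magnesium again just as lysis exposes more DNA. Surviving enzyme can then cut afresh, and loose adapters can act as primers. If these routes add X reads, nearly all outside peaks, FRiP becomes roughly P/(P + B + X).

Higher magnesium and longer reverse transcription both favor RNA recovery, but also increase X. Optimizing on RNA alone therefore damages ATAC. The remedy is to suppress both sources of X inside the droplet, using these final concentrations.

1. Set MgCl₂ to 4 mM for RNA yield. Retitrate it if nucleotide levels change, since nucleotides bind magnesium.
2. Give Tn5 a competing substrate by adding 1 µM decoy duplex to the master mix before encapsulation. Your primers must be unable to amplify it.
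3. Sequester free adapters with 0.5 µM complementary oligonucleotide in the same mix. Block its 3′ end so that it cannot itself prime.
4. Begin with 90 minutes of reverse transcription at 42°C, and fill the Tn5 gaps before the first denaturation.
5. Divide one preparation among 2 mM, 4 mM, 4 mM with decoy, 4 mM with blocker, and 4 mM with both. At matched depth, seek the FRiP of 2 mM and the UMIs of 4 mM.
6. Count and discard cross-modality reads using the constant sequence after the barcode. Because X is genomic, a low count cannot substitute for FRiP.

This mechanism is largely inferred. Either additive may suffice, and synergy is unproven. Retitrate for different Tn5 loads or primers, confirming that the blocker spares barcoding. Complete prior removal of Tn5 and adapters may make both additives unnecessary.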